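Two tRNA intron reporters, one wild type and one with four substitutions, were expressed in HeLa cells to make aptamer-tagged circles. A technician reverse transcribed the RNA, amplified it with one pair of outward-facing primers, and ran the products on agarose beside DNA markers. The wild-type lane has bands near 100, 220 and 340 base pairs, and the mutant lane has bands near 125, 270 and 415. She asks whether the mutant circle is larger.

Start with a circle of length L. Reverse transcriptase can travel around it repeatedly, making tandem copies. If the shortest product spanning the junction has length A, each further lap adds L, so the products measure A, A + L, A + 2L and so on. Subtracting neighboring band sizes therefore gives L, provided that mobility reports length.

That condition can fail when the RNA circles themselves are run in urea. There, a few substitutions may slow a circle with an unchanged junction, plausibly through retained structure or base modification. This gel, however, contains linear double-stranded DNA. The copies inherit neither the RNA's closed fold nor its modified bases, and four substitutions will not appreciably change their mobility in agarose. Ordinary sizing against the markers applies.

For wild type, L is about 220 − 100 = 120 nucleotides. For the mutant, it is about 270 − 125 = 145, and the third bands give the same spacings. She can report a circle roughly 25 nucleotides larger, and sequence the products to identify the added bases.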